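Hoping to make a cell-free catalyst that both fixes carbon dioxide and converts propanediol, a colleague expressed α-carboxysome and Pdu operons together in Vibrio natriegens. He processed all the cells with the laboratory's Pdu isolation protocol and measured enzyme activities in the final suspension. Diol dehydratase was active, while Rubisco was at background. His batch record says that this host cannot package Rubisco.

The carboxysomes may have gone out with the waste. A Pdu isolation can miss them even when both compartments have similar diameters and share shell proteins. Divide a fresh culture before lysis, then apply the standard Pdu protocol to one part and the standard carboxysome protocol, including sonication and the sucrose gradient, to the other. Alter neither, because the selectivity is unexplained. Measure Rubisco and dehydratase in each product, and check the lysate and waste before blaming packaging. This behaviour needs confirming in Vibrio, so put single-operon strains through both routes too.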